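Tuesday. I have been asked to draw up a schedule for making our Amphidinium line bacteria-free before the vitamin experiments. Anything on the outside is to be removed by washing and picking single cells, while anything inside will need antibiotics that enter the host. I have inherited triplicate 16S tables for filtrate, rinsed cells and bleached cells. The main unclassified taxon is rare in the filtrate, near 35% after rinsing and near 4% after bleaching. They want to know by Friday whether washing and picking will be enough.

My answer depends on where this taxon lives, and these tables cannot tell me. A surface dweller would give that drop, but so could an internal resident, if bleach harms DNA within the alga or strips off a numerous extracellular stage. The triplicates are no help, since either effect would repeat in each. If I assume it is external, I could spend weeks picking cells that still carry it.

For Friday I will quote both percentages and write "closely associated, location unresolved." I cannot treat 4 divided by 35 as the share inside. Nor can I correct for DNA damage, which is unproven and rests on little evidence.

First I will place the sequence in a tree, since an obligately intracellular lineage would favor internal replication, and check by 18S sequencing for another eukaryotic host. The deciding step is fluorescence in situ hybridization with a specific probe and an antisense control. I need orthogonal confocal views of many cells, because most might be empty. If I find internal signal, I will not rely on washing and picking.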